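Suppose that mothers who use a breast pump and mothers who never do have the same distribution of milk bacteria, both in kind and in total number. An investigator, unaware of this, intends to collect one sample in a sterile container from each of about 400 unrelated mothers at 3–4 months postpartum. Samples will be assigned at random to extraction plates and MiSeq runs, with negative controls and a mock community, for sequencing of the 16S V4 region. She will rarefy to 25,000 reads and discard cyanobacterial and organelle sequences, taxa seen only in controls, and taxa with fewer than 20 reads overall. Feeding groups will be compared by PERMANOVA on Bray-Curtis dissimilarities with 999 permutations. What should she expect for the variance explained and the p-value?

She should expect feeding group to explain about 0.25% of the variance, with a p-value that is probably nonsignificant. The p-value is about equally likely to fall anywhere between 0.001 and 1, so there is a 5% chance of reaching 0.05 or below.

With identical distributions and unrelated mothers, the group labels are exchangeable, and the observed labelling behaves like one more random permutation. Any split captures a little variation by chance, giving an expected R² of (groups − 1)/(samples − 1), or 1/399. This rises slightly if rarefaction drops some samples, and pseudo-F should be near 1.

Milk contains little bacterial DNA, so reagent contaminants could make up an appreciable share of the reads and survive her filters. To create a group difference, however, they would have to affect one group more. Equal bacterial loads give both groups the same expected contaminant fraction, and randomisation prevents plate or run from systematically tracking pump use. There is also no true difference to mask, so the expected result remains an ordinary null.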